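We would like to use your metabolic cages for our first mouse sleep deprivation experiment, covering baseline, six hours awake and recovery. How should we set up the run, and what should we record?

I'd run one week with singly housed mice, each serving as its own baseline, alongside undisturbed controls. Eight per group is a reasonable start, balanced across chambers and runs. Check that your approval covers both single housing and deprivation.

1. Acclimate the mice to single housing for about a week, then to the chambers for three days. Handle them briefly each day and confirm that weight and intake are stable.
2. Keep their usual 12:12 light cycle, diet and a constant temperature, typically 22 to 24 °C. Use 29 to 30 °C if you want to minimise cold-induced thermogenesis.
3. Calibrate the gas analysers and food sensors beforehand. Typical flow is about 0.5 L/min for small sealed chambers or 2 L/min for home-cage systems. Sample each cage at least every five minutes if possible.
4. Record 48 hours of baseline, undisturbed except for weighing.
5. Deprive from lights-on (ZT0 to ZT6), with food and water available. Keep lids closed and tap gently or move an object when a mouse settles, shielding controls from the noise. A sweeper is better for large cohorts, if it fits, but test it empty for false feeding and activity signals.
6. Record 48 hours of recovery, staying out of the room after ZT6.

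Collect oxygen consumption, carbon dioxide production, respiratory exchange ratio, energy expenditure, food and water intake, activity and cage temperature. Weigh at ZT6 on both baseline days and after deprivation, using in-cage sensors if available. Ideally measure composition before and after the run, and log every intervention. Immobility of 40 seconds or more is a useful sleep estimate, but you need EEG telemetry for sleep stages or delta power.

Expect higher expenditure during deprivation, followed by extra sleep. Compare matching clock hours, and use body or lean mass as a covariate instead of dividing by it.

Mice kept awake may overeat or lose weight despite free chow, and either can mimic a sleep-loss effect. This varies between labs, so check both in your pilot. If they eat extra, match intake. If weight falls, pair-feeding won't match the deficit, so add a group fasted to a similar loss but allowed to sleep.

Pilot the deprivation with two mice first. The last two hours are the hardest, and opening a lid can spoil gas readings for 15 minutes or more, so you need a method that works without it.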